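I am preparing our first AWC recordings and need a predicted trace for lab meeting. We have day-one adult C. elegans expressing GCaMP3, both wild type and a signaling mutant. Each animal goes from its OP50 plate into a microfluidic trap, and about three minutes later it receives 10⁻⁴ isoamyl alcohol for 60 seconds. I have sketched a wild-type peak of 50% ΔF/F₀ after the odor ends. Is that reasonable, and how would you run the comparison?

The AWC response to the end of a brief odor pulse can be effectively switched off in a recently fed worm. For your wild type, three minutes off the lawn, draw a mean trace near zero. Halving your sketched peak would still predict a response that you are unlikely to see. The mechanism is unsettled and findings differ among laboratories, so check this on your own rig as follows.

1. Add a holding period on a food-free plate. This is the change that matters most. The necessary length is unknown, so try 0, 15, 30, 60 and 120 minutes with separate animals, and keep the shortest interval that gives reliable responses.

2. Log each worm's time from leaving food to stimulation, including time in the trap, and match it between strains.

3. Make odor-free recordings at your chosen interval. Longer starvation can increase spontaneous transients and alter the baseline.

4. Image at least ten animals per condition. Calculate ΔF/F₀ = (F − F₀)/F₀, taking F₀ from the same baseline window each time, and plot individual peaks after removal beside the mean. Compare these with buffer-only switches, since even pure noise has a positive maximum.

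5. Whenever a group looks flat, test starved wild type in that session. A response from them shows that the indicator and odor delivery work. Going up to 10⁻³ is unlikely to rescue fed animals.

6. Test both genotypes fed and starved. Animals lacking the kinase CMK-1 respond in either state, and your mutant might too. With fed worms alone, you could mistake lost feeding-state control for greater odor sensitivity.

Describe a flat trace as showing no detectable response under these conditions. It does not rule out a smaller signal or mean that the worm cannot smell. Repeat the fed and starved comparison if you move to longer pulses, another neuron or a more sensitive indicator.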